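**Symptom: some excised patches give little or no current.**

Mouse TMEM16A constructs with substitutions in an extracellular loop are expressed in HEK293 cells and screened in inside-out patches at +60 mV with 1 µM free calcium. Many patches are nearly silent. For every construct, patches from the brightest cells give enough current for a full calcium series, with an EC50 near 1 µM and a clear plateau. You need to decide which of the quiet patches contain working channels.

**Remedy: apply saturating calcium.**

High calcium becomes a misleading control when mutations damage the calcium-binding site. Working channels can then stay shut even at 10 mM, and you need an activator less affected by the damage, such as millimolar cadmium. Here, every construct already has a normal calcium EC50 and reaches a plateau. Calcium will open these channels, and cadmium, which is about a thousand times less potent on wildtype, offers no advantage.

1. Prepare 140 mM NaCl and 10 mM HEPES at pH 7.2. Make one portion calcium-free with EGTA, and another with about 100 µM free calcium.
2. Excise the patch into the calcium-free solution and record the baseline at +60 mV.
3. Apply the high calcium promptly, since TMEM16A runs down after excision. A few seconds is usually enough. The screening concentration gives only about half of the maximal response, so expect small currents to roughly double.
4. Return to the calcium-free solution and confirm that the current falls back. Subtract the baseline to obtain the activated current.
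5. Test wildtype and untransfected patches on the same day. The first checks your solutions and perfusion, and the second shows the background.
6. If a patch remains silent, consider whether it has closed into a vesicle, which keeps calcium from reaching the cytoplasmic face. Pull a fresh patch if in doubt.

A reversible current above background shows that working channels are present. A fresh, properly perfused patch that does not respond can be scored as having no detectable working channels. If this happens often with one construct, examine its expression and delivery to the surface, for example by surface biotinylation.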